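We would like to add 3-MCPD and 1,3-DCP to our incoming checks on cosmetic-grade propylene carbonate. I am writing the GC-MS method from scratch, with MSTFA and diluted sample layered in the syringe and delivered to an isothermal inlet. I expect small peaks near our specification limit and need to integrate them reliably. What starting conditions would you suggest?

The standard choice is an inlet at 200–250 °C, and it sacrifices response when these compounds are silylated during injection. Begin near 100 °C, where their peaks are larger. Because laboratories do not all agree, test it by injecting one standard three times each at 100, 150 and 250 °C. Look at the uncorrected areas, as dividing by a labeled standard masks lost signal. Then write into your method whichever temperature, cool or hot, gives the weaker compound its biggest reproducible peak.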